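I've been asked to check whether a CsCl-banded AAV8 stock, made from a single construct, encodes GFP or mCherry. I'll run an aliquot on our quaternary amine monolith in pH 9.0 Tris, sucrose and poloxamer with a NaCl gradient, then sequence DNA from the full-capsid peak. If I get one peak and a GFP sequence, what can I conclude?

I'd be sampling one position, and different species can share a position unnoticed. On nonreducing leaf blots, background that is probably Rubisco can sit just where a protein complex is expected.

My peak may well be mixed. AAV8 capsids with an exposed VP1 N-terminus survive CsCl and may be less potent. They separate with 10 mM MgCl₂, but largely merge with the main peak in a magnesium-free buffer like mine.

To mislead me, though, they'd have to differ in the property I'm reporting, and they carry the same genome. Any proportion of them gives the same sequence. I'll use the buffer as it is and, if the reads say GFP, label the stock GFP.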